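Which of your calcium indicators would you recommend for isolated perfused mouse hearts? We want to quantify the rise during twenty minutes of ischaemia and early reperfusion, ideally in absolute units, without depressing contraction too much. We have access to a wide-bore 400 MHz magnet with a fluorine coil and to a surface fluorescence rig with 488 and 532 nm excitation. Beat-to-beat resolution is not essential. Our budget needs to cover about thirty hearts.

Rhod-2 AM on your 532 nm line is the best fit. A mouse heart gives little fluorine signal, and the 5FBAPTA loading needed to compensate markedly depresses contraction. About 3 mg of Rhod-2 AM in small aliquots should cover thirty hearts plus pilots.

1. Record autofluorescence and baseline developed pressure.
2. Infuse about 50 µg, dissolved in DMSO with Pluronic and diluted in perfusate, over five to ten minutes downstream of the filter. Load at 37 °C to limit mitochondrial accumulation.
3. Wash for fifteen to twenty minutes. Reduce the dose if pressure stays more than about 15% below baseline.
4. Collect emission near 590 nm, along with reflected excitation light, because ischaemia changes tissue absorbance. Keep the heart immersed at 37 °C.
5. Finish with high calcium plus ionophore for maximum fluorescence, taking tissue background as the minimum. Use a Kd of about 0.7 µM, and report concentrations as estimates, since protein binding and acidosis shift it.

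Reserve three hearts for ischaemia without dye and three loaded hearts for normal perfusion, to correct for optical changes and leakage.

If absolute values matter more than contraction, 5FBAPTA gives them from a peak ratio, with several minutes or more per spectrum. TF-BAPTA buffers much less and suits large ischaemic rises, but measures resting calcium poorly. Test the signal in one heart before committing to either.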